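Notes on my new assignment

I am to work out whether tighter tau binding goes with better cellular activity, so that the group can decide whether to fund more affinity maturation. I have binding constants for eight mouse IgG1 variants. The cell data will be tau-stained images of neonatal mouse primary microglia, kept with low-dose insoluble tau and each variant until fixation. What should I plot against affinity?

My first instinct is to plot brightness as uptake, but that could flip the slope and my recommendation with it. These cells destroy tau while they collect it. Active IgG1 antibodies leave them with about one-third to two-thirds of control staining, and an antibody cut off from Fcγ receptors can leave about twice control. If tighter binders gave dimmer cells, I could wrongly conclude that maturation was doing harm.

So I need the direction first. I'll compare complexes at our standard endpoint with and without about 3 µg/ml anti-CD16/CD32, applied 1.5 hours before and again with the complexes. Brighter blocked wells would rule out rewarding brightness.

I also need a matched isotype control in every preparation. Using spot area per viable cell, I'll compute (isotype − variant)/isotype for each preparation separately.

A tight binder might earn a good score just by keeping tau outside, so my axis will read "net lowering of cellular tau staining". I'll plot that against affinity and base my recommendation on whether tighter binding brings more lowering.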